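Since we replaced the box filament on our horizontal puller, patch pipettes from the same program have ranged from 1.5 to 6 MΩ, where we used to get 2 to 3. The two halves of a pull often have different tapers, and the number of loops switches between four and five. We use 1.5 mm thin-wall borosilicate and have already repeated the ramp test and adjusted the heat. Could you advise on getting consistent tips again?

Most likely the new filament is out of alignment with the glass or the air jet. Unequal halves point to uneven heating or cooling, and alternating between four and five loops means that the program is also sitting at a transition, which would explain much of the resistance spread. Fix the alignment first, then the velocity.

With the power off and the filament cool, clamp a capillary in place and inspect it with a magnifier. The glass should pass through the center of the box, both vertically and front to back, and the box should be square, with its clamp screws snug. On a Sutter-style puller, it should sit directly over the air jet, with the nozzle about 2 to 3 mm below it. Pull a few pairs, keeping track of left and right. If one side is consistently longer, nudge the filament along the axis of the glass until they match. Repeat the ramp test afterward and start with heat at about the ramp value.

Next, change only the velocity, in steps of one or two units, to find the highest and lowest values that give four loops. Use the midpoint. If those tips are consistent but too fine, use the middle of the five-loop range instead, since lower velocity and more loops generally give larger openings. Ten consecutive pulls with the same loop count and resistances near 2 to 3 MΩ would confirm the fix.

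If the scatter persists, check the cooling. Make sure the nozzle wasn't knocked or its tubing loosened, replace exhausted desiccant, and leave a minute or two between pulls so the jaws don't accumulate heat. If the halves still differ, check that both carriages slide freely and both clamps grip the glass.

Failing that, fit another filament of the original dimensions, as a twisted or kinked box rarely pulls well after reshaping. Once it works, photograph its position for the next replacement.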